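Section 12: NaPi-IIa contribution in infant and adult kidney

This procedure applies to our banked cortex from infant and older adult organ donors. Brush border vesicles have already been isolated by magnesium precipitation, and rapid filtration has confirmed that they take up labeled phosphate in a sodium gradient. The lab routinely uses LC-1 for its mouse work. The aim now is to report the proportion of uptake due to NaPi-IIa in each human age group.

Use BAY-767 to measure NaPi-IIa, and run LC-1 beside it to account for the rest. BAY-767 is selective, whereas LC-1 inhibits NaPi-IIb and NaPi-IIc along with its published target. Our mouse routine tolerates this because those two carry almost no uptake in mice. Applied to human tissue, it adds approximately 20–40 percentage points to the NaPi-IIa figure.

1. Titrate both compounds on these vesicles over 1 nM to 100 µM, because cell culture potencies may mislead. Inhibition is usually greatest at 100 µM in the uptake solution, and higher concentrations will not dissolve.
2. Examine the curves for plateaus. Too little BAY-767 shifts apparent activity from NaPi-IIa to NaPi-IIb/c, while cross-inhibition shifts it the other way. Too little LC-1 exaggerates non-SLC34 transport.
3. Set out eighteen tubes per preparation, covering vehicle, BAY-767, and LC-1 in NaCl and KCl, each in triplicate. Keep all at 1% DMSO so that solvent effects match.
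4. Incubate for ten seconds at 25°C and pH 7.4 to remain within the linear phase.
5. Remove sodium-independent background by subtracting each KCl mean from its NaCl partner. Record vehicle as V, BAY-767 as S, and LC-1 as P.
6. Report NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 transport as 100 × P/V. Calculate per donor and summarize by age and sex, since pooling hides differences.
7. Confirm that V ≥ S ≥ P within error. Also confirm that phosphate uptake in KCl and sodium-dependent leucine uptake are unaffected, since changes suggest nonspecific action.
8. Test any replacement inhibitor against all three SLC34 transporters at its working concentration, since the subtraction depends on selectivity.

Expect NaPi-IIa near 60% in infants and 40% in older adults, but treat these as loose guides from few organs. The selectivity evidence comes from expression systems, including an engineered NaPi-IIc. This assay does not resolve IIb from IIc, identify the residual carriers, or measure reabsorption in life.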